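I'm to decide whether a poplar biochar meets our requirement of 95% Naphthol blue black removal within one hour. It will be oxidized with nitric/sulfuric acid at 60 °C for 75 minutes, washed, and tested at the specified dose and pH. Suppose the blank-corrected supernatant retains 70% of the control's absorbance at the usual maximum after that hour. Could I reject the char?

Failure to reach equilibrium is the standard objection, but the requirement itself fixes the time at one hour.

What else will be in that supernatant? Substances traveling with an analyte can conceal some of it. This char may well shed fragments that apparently bind dye and slide its band about 35 nm redward, beyond any blank's power to correct. That probably flatters adsorption, so it could produce a false pass.

My supposed result is a wide failure, though. Any concealed dye would only add to the excess, and moving a band off its peak won't make 5% of the dye absorb like 70%. I would need no further controls for this decision, and would record that the char fails the requirement.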